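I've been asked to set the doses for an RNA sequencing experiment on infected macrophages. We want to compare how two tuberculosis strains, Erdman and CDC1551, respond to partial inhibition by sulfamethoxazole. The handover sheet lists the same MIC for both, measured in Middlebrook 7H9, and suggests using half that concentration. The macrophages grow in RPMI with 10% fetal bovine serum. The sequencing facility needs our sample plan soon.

The whole comparison assumes that equal doses will cause equal stress, and I doubt they will. Serum brings in vitamin B12, which the broth lacked. B12 represses MetE, the only working methionine synthase in CDC1551, whose MetH is truncated. The expected pileup of unusable methylfolate could make my "half MIC" many times the inhibitory dose. I might end up comparing mildly stressed bacteria with dying ones.

First I'll verify that our Erdman has intact metH. Then both strains get MICs under three conditions: no addition, 1 µM cyanocobalamin kept dark, and cyanocobalamin with 1 mM L-methionine. I'll increase B12 until the values plateau and discard any MIC whose drug-free control fails to grow.

Dividing the unsupplemented MIC by the B12 value should give roughly one for Erdman and much more for CDC1551. If methionine doesn't erase that gap, starvation alone is a poor explanation.

Broth only gives me starting ranges. I'll choose each strain's final dose from a macrophage pilot, comparing treated and untreated colony counts at 0 and 72 hours.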